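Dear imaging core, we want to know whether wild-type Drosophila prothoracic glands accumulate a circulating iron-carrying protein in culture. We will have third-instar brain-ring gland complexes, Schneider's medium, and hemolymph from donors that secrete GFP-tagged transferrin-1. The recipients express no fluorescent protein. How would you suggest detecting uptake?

Following a carrier by its tag can fail when each particle holds so much that a tissue needs hardly any. That may be why ferritin-GFP goes unseen in glands that apparently use ferritin iron, although the tag could also block binding. With roughly one label per thousand iron atoms, ferritin is better tested by rescue of iron-starved glands.

Your protein is transferrin, which carries about one tag per iron atom, and its GFP fusion is visibly taken up by this gland. Since you want to locate the protein, ordinary confocal imaging will do. Incubate the complexes in the tagged hemolymph, wash, and collect optical sections through the gland. Score fluorescence inside the cells against glands given untagged hemolymph, at the same settings.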